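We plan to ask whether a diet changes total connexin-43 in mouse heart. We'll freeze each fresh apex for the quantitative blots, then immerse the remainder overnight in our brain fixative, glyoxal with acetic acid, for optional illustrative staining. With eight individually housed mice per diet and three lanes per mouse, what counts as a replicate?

A fixative borrowed from another organ catches my eye, because its additives may not suit the new one. In mouse heart, acetic acid weakens junction staining for unknown reasons, which is why plain 3% glyoxal in PBS is the starting point for immunofluorescence.

To affect your answer, though, the acid would have to touch the tissue being measured. Your apex is frozen before any fixative is used. The pictures may well be dim, but that cannot change the blots.

Analyse as usual. Normalise each lane to total protein, average the three lanes for each mouse, and compare the diets with eight replicates per group. This comparison needs no extra animals or change of fixative.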